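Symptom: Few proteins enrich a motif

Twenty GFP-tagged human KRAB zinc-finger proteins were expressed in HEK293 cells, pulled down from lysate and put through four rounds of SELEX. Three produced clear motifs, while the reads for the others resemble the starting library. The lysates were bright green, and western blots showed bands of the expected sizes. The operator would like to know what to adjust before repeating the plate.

Remake the proteins in wheat germ extract before adjusting anything else. Your yield is ordinary for lysate, where only about one zinc-finger protein in six gives a motif. Wheat germ should bring that to around half, whereas E. coli-based translation offers nearer one in ten. A human host does not guarantee a usable preparation, and inactive samples commonly glow and blot just as well as active ones.

1. Move each insert into an SP6 wheat germ vector with N-terminal eGFP. Make both full-length and array-only versions of large proteins.
2. Set up high-yield coupled transcription-translation, with 5 µL for every selection in every cycle. Use fluorescence only to spot reactions that made nothing.
3. Load anti-GFP antibody onto protein G magnetic beads, at 1 µL of slurry per selection.
4. Block beads and plates in BSA for 15 minutes, then wash.
5. Capture protein for an hour at room temperature, and rinse out the extract and template DNA.
6. Incubate with the library for an hour in mild, zinc-supplemented buffer containing about 140 mM KCl at pH 7. Wash thoroughly.
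7. Amplify the bound DNA, run one extra PCR cycle with fresh primers and nucleotides, and treat with mung bean nuclease to suppress single-stranded artifacts. Repeat the selection for each round.
8. Sequence and look for enrichment. Confirm each motif with an independent assay, or at least a replicate. Disagreement with the zinc-finger recognition code is not enough to reject one.

Keep the three motifs you have, subject to the same confirmation, because source mostly decides whether a motif appears and seldom changes it. Return to lysate for remaining failures that might need mammalian partners or modifications, remembering that some proteins have no sequence preference.

The size of the gain is uncertain and its cause is unknown. You can measure it by running identical constructs from both sources together, with known binders, and counting reproducible motifs.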